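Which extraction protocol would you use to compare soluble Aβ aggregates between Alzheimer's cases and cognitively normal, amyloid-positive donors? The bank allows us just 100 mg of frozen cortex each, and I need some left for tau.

I'd soak the tissue to collect diffusible aggregates, then homogenise what remains. Soaking releases less plaque debris, which matters when both groups have plaques.

1. Cut about 50 mg of grey matter from the same region in each donor, keeping the rest frozen for tau.
2. Mince finely and rock for 30 minutes at 4°C in five volumes of TBS with protease and phosphatase inhibitors. Avoid detergent and sonication, which alter aggregates.
3. Spin at 2,000 g for 10 minutes, then spin the supernatant at 16,000 g for 30 minutes, both cold. Expect roughly 150 to 200 µL.
4. Freeze single-use aliquots in low-binding tubes at −80°C.
5. Homogenise the tissue pellet in TBS and spin to recover the less diffusible pool, then extract the residue in 5 M guanidine for deposited Aβ.

Process matched cases and controls together, blinded. Report aggregates per wet weight and relative to deposited Aβ, since the groups may differ simply in plaque burden.

Rehearse on spare tissue first. If soaking gives too little signal, direct Dounce homogenisation in TBS usually yields more, though it includes material broken off plaques. If you need to match studies defining soluble at 100,000 g, ultracentrifuge an aliquot too, expecting lower readings because small fibrils pellet.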